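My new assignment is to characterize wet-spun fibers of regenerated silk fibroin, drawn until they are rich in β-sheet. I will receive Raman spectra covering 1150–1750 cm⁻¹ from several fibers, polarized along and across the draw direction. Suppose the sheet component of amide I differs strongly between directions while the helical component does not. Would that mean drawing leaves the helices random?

I can trust the sheet result as evidence of sheet alignment. The helix result says less, since a particular tilt or opposing contributions can erase a band's directional preference. In native recluse spider ribbons, helical amide I looks unpolarized while other helix-associated bands do not. For spun fibroin that is only a risk, but checking needs no new spectra.

I will fit both directions with common positions, widths and shapes, then turn the heights at 1658, 1266 and 1416 cm⁻¹ into P = (I∥ − I⊥)/(I∥ + I⊥) for each fiber. I won't lean on 1241 cm⁻¹, because it also has a sheet assignment. I also need to change the number and widths of adjacent peaks, since polarization that comes and goes with my model is inconclusive.

Persistent polarization at 1266 and 1416 cm⁻¹ could come from aligned helices, but it could also come from overlapping sheet, turn or side-chain signals. In that case I will enter "orientation unresolved." Only if all three bands sit near zero will I enter "no detectable helix alignment."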